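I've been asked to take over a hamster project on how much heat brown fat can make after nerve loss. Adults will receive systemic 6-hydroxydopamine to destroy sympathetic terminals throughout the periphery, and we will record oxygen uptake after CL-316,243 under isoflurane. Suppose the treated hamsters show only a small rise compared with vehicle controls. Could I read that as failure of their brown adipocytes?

Most people would first compare the two rises and blame the fat, since the drug acts directly on adipocytes. But my treatment reaches the whole body, and oxygen uptake also depends on delivery of drug, oxygen and fuel.

I also know that warm-reared mice with genetic sympathetic loss can look badly impaired under pentobarbital while their brown fat tests normal. Much of that gap depends on anesthesia, though nobody has established why. With hamsters, adult treatment and isoflurane, I can only call it a risk.

So I'll run both groups awake and under isoflurane, balancing the order and allowing a washout. Dose, handling, temperature and the early and late windows must match. If anesthesia widens the gap, I'll rely on awake data. If the gaps agree, isoflurane can stay. A gap confined to the early window would suggest a slow response.

Nerve loss could really reduce recruitment, so I'll weigh the depots and measure UCP1 too. I'll write that the adipocytes are defective only if isolated cells, run beside control cells, also respond weakly to the drug.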